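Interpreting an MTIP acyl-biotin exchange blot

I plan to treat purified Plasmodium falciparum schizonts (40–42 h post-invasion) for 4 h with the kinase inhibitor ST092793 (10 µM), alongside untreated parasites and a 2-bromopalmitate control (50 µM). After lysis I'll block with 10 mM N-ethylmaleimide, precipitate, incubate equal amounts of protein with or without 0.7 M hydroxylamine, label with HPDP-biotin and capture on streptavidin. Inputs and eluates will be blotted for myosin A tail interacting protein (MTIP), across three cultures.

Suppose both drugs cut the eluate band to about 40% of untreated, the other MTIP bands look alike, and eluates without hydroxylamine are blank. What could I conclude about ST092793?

The eluate band reflects both how much MTIP is present and what fraction carries a thioester-linked acyl group. Could the drug or hydroxylamine simply have depleted the protein? That would require the inputs to fall to about 40% too, which would be obvious on an unsaturated blot. They are alike across treatments, with and without hydroxylamine, so protein loss does not explain the result.

The blank eluates without hydroxylamine show that capture depends on thioester cleavage, with no appreciable contribution from unblocked cysteines or sticking to the beads. The fall with 2-bromopalmitate shows that the assay responds to reduced palmitoylation. Each eluate can therefore be normalised to its input and compared across the three cultures.

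You could conclude that 4 hours of 10 µM ST092793 lowers MTIP S-acylation, conventionally read as palmitoylation, by about 60% in late schizonts without changing MTIP abundance. The effect is similar in size to that of 50 µM 2-bromopalmitate, though the two drugs need not act by the same route.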